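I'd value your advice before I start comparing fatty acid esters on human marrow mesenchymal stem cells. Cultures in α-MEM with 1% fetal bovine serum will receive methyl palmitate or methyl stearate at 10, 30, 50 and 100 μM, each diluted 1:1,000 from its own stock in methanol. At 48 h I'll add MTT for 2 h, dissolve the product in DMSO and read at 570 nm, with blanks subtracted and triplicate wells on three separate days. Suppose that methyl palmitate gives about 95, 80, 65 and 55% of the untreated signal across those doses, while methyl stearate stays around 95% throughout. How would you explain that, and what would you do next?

Let's start with what the two series share. Because each dose has its own stock, every treated well gets 0.1% methanol, about 25 mM. Could that harm the cells? It would have to remove nearly half the signal, yet the stearate wells receive the same amount and stay at 95%. A constant solvent concentration also cannot produce a graded response, so we can put its contribution at roughly five percent or less.

Next we should ask what has fallen. MTT reduction depends on both cell number and reducing activity per cell, so 55% could reflect slower division, death or altered metabolism. Marrow stromal cells grow slowly in 1% serum, and arrest alone would require the controls to nearly double in 48 hours. We therefore shouldn't call this 45% killing or assume it is all growth arrest.

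We also need to consider delivery. With only a few micromolar albumin present, both esters may exceed what the medium can carry, and methyl stearate is less soluble and melts slightly above incubator temperature. That could exaggerate the contrast, so its flat curve shows inactivity only as delivered. It doesn't explain away the palmitate response.

Our best reading is that methyl palmitate causes a real, dose-dependent loss of viable cell mass or metabolic activity, with the half-maximal point around or just above 100 μM. Next we would repeat 50 and 100 μM against 0.1% methanol, counting cells at the start and at 48 hours, and adding EdU with DNA content and annexin V with a viability dye. Those measurements will separate arrest, death and reduced metabolism. We would also check for crystals and compare both esters and free palmitate on matched albumin, to see whether the selectivity persists and whether palmitate released by hydrolysis could account for it.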